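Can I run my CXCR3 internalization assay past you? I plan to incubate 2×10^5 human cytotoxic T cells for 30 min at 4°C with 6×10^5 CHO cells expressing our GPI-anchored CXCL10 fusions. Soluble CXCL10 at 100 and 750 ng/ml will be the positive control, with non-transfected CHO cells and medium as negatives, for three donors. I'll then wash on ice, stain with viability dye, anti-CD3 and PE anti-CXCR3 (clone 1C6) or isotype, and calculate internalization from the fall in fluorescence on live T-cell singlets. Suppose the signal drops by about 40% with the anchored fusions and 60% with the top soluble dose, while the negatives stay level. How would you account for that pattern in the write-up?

I'd write that up as reduced antibody staining, most likely because bound chemokine masks the epitope. I wouldn't call it internalization.

The temperature is what decides it for me. Endocytosis essentially stops at 4°C, and your cells stay cold throughout, so they can't plausibly take up 40–60% of their CXCR3 in half an hour. Ligand binding still works in the cold, though, and dissociation is slow, so CXCL10 can stay on through the washes. Clone 1C6 recognises the receptor's N-terminal region and blocks CXCL10 binding, which makes competition in the other direction quite plausible.

Would your controls distinguish the two? Medium and untransfected CHO cells contain no added CXCL10, so they stay level either way, and the soluble control is subject to the same masking. The 60% versus 40% probably reflects receptor occupancy, with soluble ligand reaching the whole cell and anchored ligand acting at contacts or after release from the CHO membrane. That is consistent with your fusions binding CXCR3, but it says nothing about their ability to trigger uptake.

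I'd repeat it at 37°C with a matched 4°C arm, then chill both and strip surface ligand with a brief acid wash before staining. Check that stripping preserves viability and staining in untreated cells. If it restores the signal in the cold samples, you've confirmed masking, and the loss that remains specifically at 37°C is what you can report as internalization.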